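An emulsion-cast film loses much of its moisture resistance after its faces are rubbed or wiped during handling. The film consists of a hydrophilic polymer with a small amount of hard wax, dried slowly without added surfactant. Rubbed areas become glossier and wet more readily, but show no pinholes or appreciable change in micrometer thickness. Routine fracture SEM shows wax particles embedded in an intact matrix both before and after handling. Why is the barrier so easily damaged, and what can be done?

Most likely, the barrier comes from a very thin wax layer on the faces, which rubbing removes. During slow drying without surfactant, wax can accumulate as fragile crystals on the air side, and possibly the underside too. Losing or flattening these raises the gloss, and exposed polymer wets readily. The embedded particles contribute little because water diffuses around them. A micrometer would miss so small a loss, and fracture SEM mainly shows relief, so a wax-rich layer can look continuous with the matrix.

To check, compare rubbed and untouched areas face-on by SEM at 1 to 3 kV, with minimal coating and no solvents. Also cast a film with Sudan III in the wax and view cross sections by light microscopy beside a wax-free control, looking for stained bands at both faces, though a submicron skin may not resolve. ATR-FTIR may show weaker wax bands near 2850 and 2915 cm⁻¹ if wax was removed rather than just flattened. Examine each face separately, and measure vapor transmission too, since wetting alone doesn't establish barrier loss.

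For now, handle films by the edges, avoid wiping, and store them with spacers. Try warming a damaged offcut for a few minutes just above the wax's melting point, which may respread the remaining wax if the polymer tolerates it. The same treatment may consolidate the layer on fresh films.

For durability, apply a continuous wax or shellac coat a few microns thick, or laminate a wax layer between two polymer layers if abrasion is unavoidable. Blending in beeswax can reduce brittleness, whereas adding surfactant may suppress the surface enrichment you depend on.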